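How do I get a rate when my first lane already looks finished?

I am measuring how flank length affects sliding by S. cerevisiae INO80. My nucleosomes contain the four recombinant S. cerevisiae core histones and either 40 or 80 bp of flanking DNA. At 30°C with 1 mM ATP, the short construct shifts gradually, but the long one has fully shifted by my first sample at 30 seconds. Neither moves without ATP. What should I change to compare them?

Slow the reaction until several samples fall on the rising part of the curve. A reaction that has finished by the first sample gives only a lower bound on its rate.

1. Equilibrate everything at 10°C. If cooling is awkward, reduce ATP to about 80 µM instead. Apply the same conditions to both constructs, which means repeating the short one.

2. Preincubate 40 nM INO80 with 10 nM nucleosomes for single-turnover conditions. Confirm saturation by checking that doubling the enzyme leaves the rate unchanged.

3. Start with ATP and magnesium, and withdraw aliquots into your usual quench. Sample the long construct as early and densely as you can. Follow the short one much longer, since you should expect it to be roughly a hundred times slower. Keep a zero time point and a control without ATP.

4. Resolve the products on a native gel. In each lane, divide the remodeled signal by the total nucleosome signal.

5. Fit y = p + (y0 − p)exp(−kt). Here y0 is the fraction shifted at time zero, p is the final level, and k is the rate constant. Extend the time course if p is poorly defined.

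6. Repeat independently, and report both rate constants and their ratio with uncertainties.

With this enzyme, it is worth asking whether the octamer suits it. On the commonly used Xenopus histones, yeast INO80 is tens of times slower yet still prefers long flanks, so a convincing length effect can accompany a misleading absolute rate. You already have yeast histones with a yeast enzyme, which removes that concern. Finishing within seconds at 30°C is expected for your long construct.

You don't need histone swaps or a second octamer preparation. Keep the nucleosomes you have and run the slower time courses.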